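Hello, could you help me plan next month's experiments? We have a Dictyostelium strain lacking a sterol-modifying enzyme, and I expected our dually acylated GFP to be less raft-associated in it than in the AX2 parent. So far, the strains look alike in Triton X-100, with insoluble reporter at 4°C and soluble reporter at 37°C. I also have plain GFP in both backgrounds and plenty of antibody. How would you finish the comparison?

I would spend the month between those two temperatures. Your mutant could have a substantial defect yet cling on at 4°C, and at 37°C even AX2 lets go.

In week one, extract AX2 across roughly 12 to 28°C and note where soluble reporter starts to rise. Around 20°C is a reasonable first bet, but it has scant support across species. Lock in your own value.

Over the next two weeks, run at least three independent cultures per strain at that value and both extremes. Use 10⁷ cells/mL in temperature-matched 1% Triton/PBS for 10 minutes in a thermostatted block. Pellet at 1,000 × g for 5 minutes, then clarify the supernatant at 17,000 × g for 10 minutes at the same temperature. Blot equal cell equivalents. Plain GFP must remain soluble everywhere.

Finally, analyse background-subtracted pellet/soluble ratios from the new condition with Welch's t-test, and image the reporter's localization. A lower mutant ratio there would indicate looser association with detergent-resistant membranes, without establishing that sterols are the direct cause.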